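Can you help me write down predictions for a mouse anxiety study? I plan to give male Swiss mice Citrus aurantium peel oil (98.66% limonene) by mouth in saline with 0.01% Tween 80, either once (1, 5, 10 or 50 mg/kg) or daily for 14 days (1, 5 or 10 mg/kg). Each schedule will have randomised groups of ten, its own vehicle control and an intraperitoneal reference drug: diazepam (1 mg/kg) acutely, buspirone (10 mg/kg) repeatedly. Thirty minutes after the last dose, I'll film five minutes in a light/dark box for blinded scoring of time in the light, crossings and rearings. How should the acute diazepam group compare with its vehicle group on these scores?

The diazepam dose is the detail to check, because all three scores depend on movement, and benzodiazepines can cause sedation and unsteadiness. An impaired mouse might cross and rear less, or sit in the light simply because it was placed there. That would take a dose high enough to hinder ordinary walking, which in mice generally means roughly 3 mg/kg or more. Your 1 mg/kg is a standard anxiolytic dose at which Swiss mice usually move normally or slightly more than controls, so motor impairment is unlikely to shape this comparison. Thirty minutes after intraperitoneal injection is also well within the drug's period of action.

I would predict that the diazepam group will spend more time in the light and make more crossings than its vehicle group, reflecting reduced anxiety. Time in the light should be your main outcome, as it is usually the most dependable. Rearings should be similar or modestly higher, particularly in the lit compartment, though that difference may not reach significance with ten mice per group.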